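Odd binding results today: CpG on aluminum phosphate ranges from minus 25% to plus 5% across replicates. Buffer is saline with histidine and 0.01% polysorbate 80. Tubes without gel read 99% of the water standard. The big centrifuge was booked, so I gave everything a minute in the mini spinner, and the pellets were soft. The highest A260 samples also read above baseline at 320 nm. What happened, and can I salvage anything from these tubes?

The short spin almost certainly left gel fines in the supernatant. They scatter light, raising A320 and inflating A260, which gives negative binding. Your 99% controls argue against buffer interference or tube losses.

If you still have the samples, respin at 10,000 to 15,000 g for 10 minutes, take only the top half and reread once A320 is at baseline. Include a gel-only blank and note the longer contact time. Alternatively, use a low-binding 0.2 µm filter checked for CpG recovery. Subtracting A320 from today's readings is only approximate because scattering is stronger at 260 nm.

Expect binding to stay low, since CpG and aluminum phosphate are both negatively charged near neutral pH. If you need substantial adsorption, use aluminum hydroxide.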